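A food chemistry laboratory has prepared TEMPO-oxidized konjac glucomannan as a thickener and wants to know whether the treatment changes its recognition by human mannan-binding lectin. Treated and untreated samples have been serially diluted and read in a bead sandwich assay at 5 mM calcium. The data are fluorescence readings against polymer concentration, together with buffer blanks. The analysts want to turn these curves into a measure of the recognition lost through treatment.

Suppose the blank-corrected signal is S = f(a × c), where c is polymer concentration, f is a shared rising response, and a is the combined effectiveness of capture and detection. Equal unsaturated signals require equal values of a × c, so

R = c(oxidized) / c(native) = a(native) / a(oxidized).

Calcium cancels from R only if it affects both polymers proportionally. For yeast mannan, this can fail: 30 mM and above can partly restore the oxidized form's signal without changing the native form's. A vast excess of calcium over carboxylate excludes only depletion, leaving local charge and conformational effects possible.

If R settles to a plateau P as calcium rises, then

R(5 mM) = P × [R(5 mM) / P].

The bracketed factor depends on the buffer, and only P represents loss that calcium cannot reverse. One buffer cannot separate them. Therefore, titrate both polymers at 5, 30 and 100 mM, keeping each level through capture, washing and detection. Add levels until R plateaus, compare at the lowest such level, and report them all. The effect is not established for glucomannan, so this series also tests whether it occurs.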